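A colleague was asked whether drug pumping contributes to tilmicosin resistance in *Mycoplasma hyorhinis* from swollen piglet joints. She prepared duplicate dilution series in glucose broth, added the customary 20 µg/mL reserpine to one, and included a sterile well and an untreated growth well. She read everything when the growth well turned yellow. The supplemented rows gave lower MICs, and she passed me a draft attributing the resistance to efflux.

The draft could be reporting slow growth as pump activity. A well that stays red has made too little acid, and her layout cannot show whether reserpine alone caused that. The concern is concrete, because this dose, though accepted for *M. hominis*, inhibits the fellow pig mycoplasma *M. hyopneumoniae*. There, 5 µg/mL can preserve growth while reducing certain macrolide MICs a few hundredfold. Even that guidance rests on little strain diversity, and neither figure automatically transfers to *M. hyorhinis*.

I would ask her to omit tilmicosin and incubate around 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine at one solvent level. She should adopt the strongest dose that yellows as promptly as the control, extending the range downward if none does. Four days of daily viable counts, in susceptible and resistant isolates, should confirm equal growth.

She can then repeat the paired MICs, adding reserpine-only and solvent-only wells for every isolate. If a reduction of at least fourfold persists across repeats, she can write that it supports efflux and interpret it beside 23S rRNA sequences.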